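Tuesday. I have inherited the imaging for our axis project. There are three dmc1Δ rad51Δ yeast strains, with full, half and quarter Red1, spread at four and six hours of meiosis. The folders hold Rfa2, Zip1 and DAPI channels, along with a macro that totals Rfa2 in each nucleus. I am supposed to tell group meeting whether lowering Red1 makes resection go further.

Before running anything, I need to see where the Rfa2 sits. RPA forms big clumps in DAPI-poor patches, more often as Red1 drops. Even rad50S cells have them despite not resecting their breaks, so the macro could give me a convincing trend for the wrong reason. Low Red1 really does extend resection, which means getting the expected direction would prove nothing about the images.

I therefore need rad50S at all three dosages, stained alongside fresh spreads. Those will set my area and DAPI cutoffs, which I will apply blind. I must check spindles too, since quarter-Red1 cells escape arrest.

For at least 100 Zip1-positive nuclei per strain, I will record whether clumps are present. Then I will sum the chromatin signal outside them, with holes left open, and subtract background for that area. Clumpy nuclei stay in, or I would be sampling each strain differently.

The masking is unvalidated, so I want near-baseline rad50S values and stability across cutoffs. My answer about distance must come from a hotspot Southern, with breaks quantified separately.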